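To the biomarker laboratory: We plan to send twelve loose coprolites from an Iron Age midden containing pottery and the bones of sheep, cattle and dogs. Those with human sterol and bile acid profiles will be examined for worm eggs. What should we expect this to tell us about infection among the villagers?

Your plan lets one chemical signature decide whose samples these are. Whenever a signature has an unrecognised second source, that source's properties get credited to the first. Pharmacologists meet this with sensors for the signalling protein Gs, which also respond to related proteins and so overstate its activity.

Your second source could be the dogs. Coprolites with clear human lipids can be rich in dog DNA, perhaps because dogs ate people's food or faeces. The evidence is thin, but your tally could overstate the villagers' animal-borne infections.

Lipids alone won't settle the producer, so check host DNA in every specimen you mean to count, including ordinary-looking ones. Shotgun sequence an extract from about 0.25 g of interior, compare dog and human reads against blanks and sediment, and look for ancient damage. Where dog DNA dominates, report "possibly canine" and exclude the specimen from the human tally.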